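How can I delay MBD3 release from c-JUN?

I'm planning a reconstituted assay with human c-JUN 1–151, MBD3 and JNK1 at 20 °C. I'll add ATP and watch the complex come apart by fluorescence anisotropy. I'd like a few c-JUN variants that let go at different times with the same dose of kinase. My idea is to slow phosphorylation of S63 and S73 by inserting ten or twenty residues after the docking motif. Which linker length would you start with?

Best answer: Hold off on the linkers. In this purified fragment, distance contributes little to the order of sites downstream of the docking motif, and local sequence dominates. Put S63 and S73 where T91 and T93 normally sit and they still finish first, with S63 only slightly slowed. A modest insertion may therefore buy you very little delay.

Not every lab gets the same answer on sequence versus position, so find out how your material behaves.

1. Make the original and a variant in which the S63/S73 and T91/T93 segments trade places. Carry the flanking residues along with each acceptor.
2. Keep all four sites on the C-terminal side of the motif. Sites on its N-terminal side are strongly suppressed, which would confound the comparison.
3. Run both with identical JNK1, ATP and substrate concentrations. Sample from the first minutes until the slow sites fill.
4. Follow each site by NMR or with phosphosite antibodies validated on both constructs, and compare the times to half occupancy.
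5. Confirm that each construct binds MBD3 before you add ATP, then measure release alongside phosphorylation. Rearrangement could alter the binding itself.

Don't count on simply turning the serines into threonines and vice versa. That changes the rates substantially, but the order comes out mixed, with a threonine in the lead. JNK1 seems to favour serine, and the neighbouring residues probably matter too.

Is moving segments guaranteed to give you the delay? No. It changes which position is phosphorylated first in purified c-JUN, but whether that shifts MBD3 release as you want is something only step 5 can tell you.

If the serines lead in both locations, build your panel by moving whole segments and keep the variants that bind well and release later. If the nearer pair always leads, go back to your linker series. If the outcome falls in between, vary segments and linker length together.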